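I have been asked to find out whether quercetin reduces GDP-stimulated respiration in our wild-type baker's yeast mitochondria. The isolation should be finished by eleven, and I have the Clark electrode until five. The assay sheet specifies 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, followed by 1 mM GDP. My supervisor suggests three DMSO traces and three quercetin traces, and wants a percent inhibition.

Are those six aliquots interchangeable? I can't assume so. GDP may more than double respiration in the opening trace, yet add only about a quarter in subsequent ones. If a later increment is one unit, the first is about five. Controls of five, one and one average 2.3, so inactive quercetin would score nearly 60% inhibition. Shuffling won't help, since one group still gets the five.

I'll therefore start with an untreated trace that gets its own line in the report. After 15–30 minutes, I'll repeat DMSO traces until two consecutive increments, each the GDP rate minus its own baseline, match within our normal repeatability. Then I can interleave DMSO and quercetin in balanced order, logging times since isolation and ending with a DMSO check. Inhibition will be 100 × (1 − mean quercetin increment / mean DMSO increment), using only the interleaved traces. Their number should come from the scatter I see.

The lower level can last five hours or more, so the afternoon should suffice. That expectation rests on one laboratory's strain, though, and my closing control will show whether it held here.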